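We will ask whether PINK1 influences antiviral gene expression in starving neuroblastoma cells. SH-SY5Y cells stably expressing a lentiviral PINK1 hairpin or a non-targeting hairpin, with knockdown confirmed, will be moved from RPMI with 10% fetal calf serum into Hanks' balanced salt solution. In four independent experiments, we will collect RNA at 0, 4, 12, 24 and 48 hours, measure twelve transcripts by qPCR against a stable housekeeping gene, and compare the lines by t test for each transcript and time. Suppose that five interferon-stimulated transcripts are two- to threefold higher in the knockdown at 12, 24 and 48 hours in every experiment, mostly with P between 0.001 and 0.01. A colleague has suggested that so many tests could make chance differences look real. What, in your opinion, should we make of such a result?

Your colleague's concern can be sized with a little arithmetic. Sixty tests should produce about three chance results below 0.05, and fewer than one below 0.01. You would have around fifteen, mostly below 0.01, all in one direction. They are not fifteen independent confirmations, since these genes share regulators and successive times are related. However, a fluke that lifted the whole group would have to recur in four independent experiments, at two- to threefold, which is very unlikely.

I would also consider what the cells experience. Within minutes of transfer they lose amino acids and growth factors. Over the next few hours autophagy rises and translation falls, and by 24 to 48 hours some will probably be dying. If the knockdown dies faster, late samples could compare different sets of survivors. To explain your result, though, that would have to be substantial by 12 hours, and yet produce much the same difference after another day and a half of attrition. The early, sustained effect argues against this, although attached-cell counts would help you interpret the last point.

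Finally, these cells have lived with a hairpin for weeks, and some hairpins stimulate interferon signalling or silence unintended targets. The non-targeting line controls for the vector and general hairpin expression, and a difference that emerges only during starvation would argue against constant stimulation. A second hairpin or a rescue would settle the remaining sequence-specific possibility.

I would take the result as a real, reproducible increase in interferon-stimulated transcripts in the starved knockdown cells, most likely because PINK1 normally restrains that response, directly or indirectly. Multiple testing does not explain it away. Report all twelve transcripts, analyse ΔCt values with line, time and experiment in the model, and apply a false discovery rate correction, which this pattern should survive. Use the line-by-time interaction to judge whether starvation brings out the difference.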